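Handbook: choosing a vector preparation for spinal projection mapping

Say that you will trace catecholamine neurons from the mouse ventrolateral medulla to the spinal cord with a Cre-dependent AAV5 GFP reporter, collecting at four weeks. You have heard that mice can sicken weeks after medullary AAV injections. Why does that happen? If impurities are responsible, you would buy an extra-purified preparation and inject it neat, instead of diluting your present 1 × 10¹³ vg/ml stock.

Nobody knows why. Concentration, the construct and contaminants are all possibilities, so extra purification does not justify injecting neat virus. Choose dilution.

1. Dilute your stock tenfold, as a precaution with no guarantee.
2. Pilot that lot in a few mice, since tolerance might differ between preparations.
3. Track weight, breathing and activity daily until perfusion, using humane endpoints, because toxicity can strike suddenly at two to three weeks.
4. Immunostain medulla and cord to assess neurons and labeling. After late decline or neuron loss, lower the dose or change lot or promoter. Proceed when animals are healthy and labeled.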